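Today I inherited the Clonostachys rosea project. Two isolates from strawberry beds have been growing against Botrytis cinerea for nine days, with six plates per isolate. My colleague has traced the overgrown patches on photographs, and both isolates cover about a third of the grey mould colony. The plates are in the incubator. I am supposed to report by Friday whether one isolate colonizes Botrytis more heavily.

I could call it a tie, but tracing gives a thin film and a thick mat the same score. Trichoderma can also creep along the agar under its host. I don't know whether Clonostachys does that here, so I will section a spare plate if there is one.

Either way, I need the amount in the entire Botrytis colony. A plug could miss patchy growth. I will collect all mycelium inside each outline, including the bottom layer, then weigh, freeze and homogenize it and extract a weighed portion.

For absolute qPCR, I need Clonostachys primers that give no signal on pure Botrytis DNA, with a target present once per genome in both isolates. Tenfold standards will convert Cq to copies per reaction. Multiplying by the dilution factor, by elution volume over template volume, and by harvest mass over extracted mass gives copies per colony.

Then I will compare log10 totals, with plates as replicates. I should record sporulation too, because spores add copies, and avoid claiming that more DNA means more killing.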